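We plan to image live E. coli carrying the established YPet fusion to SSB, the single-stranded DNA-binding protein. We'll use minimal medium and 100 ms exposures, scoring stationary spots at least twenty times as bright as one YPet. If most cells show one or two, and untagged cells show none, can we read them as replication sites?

Best answer: Yes. An untagged control can flatter a result, much as omitting a ubiquitin carrier protein can make even an inactive carrier look catalytic. For that to matter, the tag alone must supply something you would count. With faint spots it can: unfused fluorophore from a low-copy promoter may give fork-like foci in about 30% of cells. Experience is mixed, so people scoring near single-molecule brightness should check a fluorophore-only strain.

Your threshold excludes those faint spots. It demands tens of fluorophores together, and SSB is well known to accumulate in such numbers at forks. Keep the threshold fixed, use untagged cells for autofluorescence, and report the foci as replication sites, remembering that neighbouring forks may merge into one spot.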